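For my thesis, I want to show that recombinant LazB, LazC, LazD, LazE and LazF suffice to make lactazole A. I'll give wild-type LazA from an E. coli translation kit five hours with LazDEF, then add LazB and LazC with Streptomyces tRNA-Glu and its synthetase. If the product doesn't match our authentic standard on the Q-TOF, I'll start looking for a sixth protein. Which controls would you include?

Those five hours with LazDEF alone could send you after a protein you don't need. That schedule produces Ser10-lactazole, 18 Da heavy because one dehydration is missing. Saving LazC for a third step overshoots, mainly to Dha4-lactazole, 18 Da light. Yet the same five enzymes make authentic lactazole A, with these species below 1%, when they start together.

For the decisive reaction, combine LazB, LazC and LazF at 2 µM apiece with LazD, LazE and your synthetase at 1 µM apiece. Include 10 µM of the tRNA, 1 mM DTT, 5 mM ATP and 10 mM MgCl2 in 50 mM Tris at pH 8.0. Mix 12.5 µL with 2.5 µL of translation and keep it at 25 °C for some 16 hours. Alongside it, run a no-template blank and five tubes that each omit one Laz enzyme.

Inspect m/z 692.20, 701.20 and 710.20. If only the middle trace has a substantial peak, absent from the blank and eluting and fragmenting like your standard, conclude that the five enzymes suffice.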